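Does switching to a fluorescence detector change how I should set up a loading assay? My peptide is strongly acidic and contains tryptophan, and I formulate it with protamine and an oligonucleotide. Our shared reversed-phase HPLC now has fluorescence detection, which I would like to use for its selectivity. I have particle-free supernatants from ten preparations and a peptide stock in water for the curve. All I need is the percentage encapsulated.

The natural choice is a curve made straight from your aqueous stock, but that can go wrong upstream of any detector. Without protamine, part of an acidic peptide may stick in the flow path and come off during the next run. Your supernatants contain residual protamine and may lose less, so you would overestimate free peptide. A harsher gradient is not a dependable fix.

Put 75 µg/mL of extra protamine into standards and supernatants alike, including those that already have some. That takes 10 µL of a 1.5 mg/mL stock plus 190 µL of solution. Plot area against the concentrations before addition, and take encapsulation as 100 × (1 − free peptide/input peptide).

Treat the dose as provisional, since it comes from one peptide on one system. Compare protamine-only blanks run after your top standard with and without the addition. You want practically no peptide after the spiked version, and a stable area up to the most protamine any vial will contain. Increase the dose if either test fails. Also rule out haze, and check separation by UV, because protamine is essentially invisible at tryptophan fluorescence settings.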